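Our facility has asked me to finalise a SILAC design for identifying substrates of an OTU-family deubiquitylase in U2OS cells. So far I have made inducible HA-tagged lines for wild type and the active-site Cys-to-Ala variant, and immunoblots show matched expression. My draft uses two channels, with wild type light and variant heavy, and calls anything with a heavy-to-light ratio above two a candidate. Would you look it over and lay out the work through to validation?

Add a tag-only channel, and count wild type over tag as a route to candidates. The alanine variant may bind free ubiquitin tightly enough to exclude substrates. A real substrate would then have a low variant-to-wild-type ratio, and your cutoff would reject it. Support for this reversal is limited and the blockage is inferred. Other deubiquitylase mutants trap well, so keep both baits.

1. Label tag-only cells light, wild type medium and variant heavy. Rotate the labels across at least three biological replicates.

2. Lyse in 0.5% NP-40 with 20 mM N-ethylmaleimide to preserve conjugates. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl, adjusting for your enzyme if needed. Purify each channel separately and mix afterwards so that partners cannot exchange.

3. Probe an unmixed pilot for ubiquitin, keeping 8–17 kDa on the gel. Strong mono- or di-ubiquitin bands specific to the variant suggest blockage, while a high-molecular-weight smear fits trapping. If the trap fails, carry on with wild type.

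4. Test wild type/tag and variant/tag independently, beginning at twofold enrichment and a 5% false discovery rate. Accept a protein that passes either test. This decision matters most, because later validation cannot rescue a discarded protein.

5. Annotate hits with log2(variant/wild type), minus the bait's own log ratio. Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and values near zero exclude nothing. Retain reproducible wild-type-only binders, and put them first if the pilot suggested blockage.

6. Verify binding by reciprocal and endogenous immunoprecipitation, adding ethidium bromide for DNA-binding candidates to test for bridging by DNA.

7. Purify each candidate from cells stimulated to ubiquitylate it and wash with 1 M NaCl. Incubate with recombinant enzyme or tag alone, then blot for ubiquitin. Read any knockout cautiously, because losing the enzyme may also disturb the steps leading to ubiquitylation.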